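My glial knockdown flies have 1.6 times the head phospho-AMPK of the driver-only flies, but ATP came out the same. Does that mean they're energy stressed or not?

They may be mildly energy stressed, and normal ATP doesn't rule that out. AMPK responds to AMP and ADP relative to ATP, and AMP can rise substantially while ATP barely moves. Active AMPK also helps restore ATP. And since glia are a minority of the head, a drop confined to them could disappear in a whole-head assay.

First make sure the 1.6-fold rise is real and due to your gene. In neurons, just expressing a hairpin can raise phospho-AMPK that much. Whether glia do the same is unknown, so cross your driver to a matched GFP or luciferase hairpin and use that as your baseline. I'd want the rise in three or four independent collections, normalised to total AMPK, with undriven RNAi alongside. Match age, sex and time of day, and snap-freeze without anaesthesia, because hypoxia and slow handling activate AMPK quickly. A second hairpin would address off-target effects, but not a general response to RNAi.

If it holds, the most direct test is to measure AMP, ADP and ATP by LC-MS, ideally in rapidly processed brains. A higher AMP/ATP or ADP/ATP ratio would support energy stress. Unchanged ratios would leave either a local deficit or calcium-driven activation through CaMKK, and imaging an ATP sensor in glia and neurons separately would help distinguish those. Without access to either method, a luminescent ADP/ATP kit is a rougher substitute.

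For now, I'd report "increased AMPK phosphorylation relative to driver-only flies with no detectable change in whole-head ATP, consistent with compensated or local energy stress, pending a non-targeting hairpin control."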